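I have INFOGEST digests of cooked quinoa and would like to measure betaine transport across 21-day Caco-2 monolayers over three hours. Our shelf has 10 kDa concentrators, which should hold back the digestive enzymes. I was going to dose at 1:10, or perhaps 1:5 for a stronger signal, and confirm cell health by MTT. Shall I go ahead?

Order 3 kDa concentrators first. At 1:10, a 10 kDa filtrate can leave MTT normal yet sharply lower transepithelial electrical resistance (TEER), letting betaine leak through. The 3 kDa filtrate is generally tolerated at 1:10, whereas 1:5 depends on the food.

Experience varies between labs, so pilot your quinoa for the full three hours. Divide its after/before TEER ratio by that of medium-only inserts. Require at least 0.80, plus 80% of control viability, and dilute further if either falls short. Confirm that betaine passes the filter too.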